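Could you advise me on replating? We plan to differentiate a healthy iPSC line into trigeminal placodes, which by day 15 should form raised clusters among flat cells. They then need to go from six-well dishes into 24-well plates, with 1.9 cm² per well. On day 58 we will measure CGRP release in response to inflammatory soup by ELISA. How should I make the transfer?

Your transfer will decide which cells stay together while their identity is still unsettled. Developing cells often take instructions from their neighbours, so moving only the ones you want can change what they become.

Here the neighbours are the flat cells, which probably supply a fate signal, although nobody has identified it. Clusters picked away from them lose their early CGRP and mature into non-peptidergic nociceptors. You would spend six weeks growing neurons that lack the peptide you mean to measure. Leaving the dish unpassaged preserves their fate, but it overgrows.

Replating everything gives neurons that release CGRP in response to soup. Around day 15, lift the entire culture with Accutase and dissociate it gently to single cells, watching the digestion under the microscope. Resuspend in medium with N2, B27 without vitamin A, 20 ng/mL BDNF, 0.2 mM ascorbic acid and 2 µM forskolin. Seed on Matrigel at 200,000 cells/cm², which is 380,000 per well for you, and include the flat cells in that count.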